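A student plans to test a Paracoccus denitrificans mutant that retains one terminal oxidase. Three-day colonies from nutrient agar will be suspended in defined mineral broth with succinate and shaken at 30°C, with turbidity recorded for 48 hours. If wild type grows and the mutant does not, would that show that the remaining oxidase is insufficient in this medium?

The inoculum is prepared in one environment and judged in another. Because organisms adjust slowly, an assay may partly report their former circumstances. Thus cultured rat fat can respond to a hormone or ignore it according to the hour of collection.

Here, a lingering effect of nutrient agar could be mistaken for a respiratory defect. That is only a possibility in Paracoccus, but it happens, unexplained, in Bordetella bronchiseptica retaining only the oxidase Cta1. Its blood agar colonies fail in Stainer-Scholte broth, while colonies from Stainer-Scholte agar grow almost normally.

The student should solidify the mineral broth with 1.5% agar, then inoculate both strains at equal density from both agars. Failure from both would support a real defect. Growth only from mineral agar would indicate culture history, and should be followed by sequencing to check for suppressors.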